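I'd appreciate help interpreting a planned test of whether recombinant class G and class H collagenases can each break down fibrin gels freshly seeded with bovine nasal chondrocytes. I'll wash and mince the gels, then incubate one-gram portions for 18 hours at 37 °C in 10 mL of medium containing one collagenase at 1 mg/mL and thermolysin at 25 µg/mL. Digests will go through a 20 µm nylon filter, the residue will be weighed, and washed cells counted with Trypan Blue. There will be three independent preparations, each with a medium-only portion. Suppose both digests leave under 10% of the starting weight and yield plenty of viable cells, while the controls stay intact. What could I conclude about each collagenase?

The interpretation depends on what holds these gels together. Freshly seeded chondrocytes have had almost no time to deposit a collagen matrix, so the material retaining the cells, and accounting for the weighed residue, is essentially hydrated fibrin. Class G and class H collagenases are specialised for collagen and collagen-like sequences, and fibrin is not an expected substrate for either.

The main risk is therefore the thermolysin present in both digests. In native cartilage, it would be unlikely to dissolve the tissue alone, because intact fibrillar collagen resists it. Fibrin has no such protection. Thermolysin is a broad-specificity protease that cuts next to hydrophobic residues, and it readily attacks fibrin. To account for the result, it need only cut enough connections for the network to fall into pieces that pass a 20 µm filter. Each digest contains 250 µg of thermolysin against roughly 5 to 50 mg of fibrin, depending on the formulation, with minced material and 18 hours at 37 °C. That is likely to be ample. Serum or a suitable inhibitor could slow it, but neither is specified.

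The medium-only portions show that spontaneous disintegration and fibrinolysis by the cells are insufficient, but they omit both enzymes at once and so cannot identify the active one. Likewise, plentiful viable cells show that release was tolerated, without showing what caused it.

The supportable conclusion is that each collagenase and thermolysin mixture dissolves the gels and releases viable cells. Nothing can be concluded about either collagenase's own ability to break down fibrin, and the likeliest explanation is that thermolysin did the work in both. Add a thermolysin-only portion at 25 µg/mL and portions with each collagenase alone, confirming collagenase activity separately on a suitable collagen or peptide substrate. Thermolysin alone will probably reproduce the result, while pure collagenases leave the gels largely intact. Any added contribution from collagenase would be best sought at earlier time points, before digestion is complete.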